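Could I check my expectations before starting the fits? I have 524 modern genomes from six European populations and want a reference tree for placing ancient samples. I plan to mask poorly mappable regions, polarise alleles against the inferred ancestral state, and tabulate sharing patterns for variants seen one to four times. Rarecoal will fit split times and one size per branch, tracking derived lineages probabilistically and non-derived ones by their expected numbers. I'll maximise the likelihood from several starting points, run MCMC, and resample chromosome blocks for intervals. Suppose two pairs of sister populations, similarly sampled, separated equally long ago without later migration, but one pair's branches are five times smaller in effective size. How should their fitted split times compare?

The comparison depends on whether the data can separate time from drift. If you had only a measure such as FST, which reflects time divided by size, the smaller pair would look roughly five times older. Your table holds more information. Private variants accumulate through new mutations over elapsed generations, while the balance of singletons to higher counts reflects how fast lineages coalesce. Together with sharing between sisters, this lets Rarecoal estimate size and time separately on one common scale.

I did wonder whether replacing the non-derived lineage count with its expectation would bias the smaller pair, which loses lineages faster. To matter, that count would have to fluctuate by a sizeable fraction of its mean while the rare variants are arising and coalescing. You start with about 175 haplotypes per population, if sampling is even. As a rough illustration, after 200 generations a branch of size 10,000 retains about 90 lineages, and one of size 2,000 about 33, with a standard deviation near three. Errors from averaging depend mainly on the squared relative fluctuation, here about one percent. The approximation worsens deep in the tree, where few lineages remain, but those periods contribute little to variants seen one to four times. It is unlikely to distort this comparison appreciably.

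A single size per branch could also shift the dates if one pair owed its small size to a sharp bottleneck followed by growth. That would be a different history from the simple size contrast you describe, although it is worth looking for in the real data as systematic misfit across allele counts.

You should therefore expect about the same fitted split time for both pairs, within their block-resampled intervals, with the fivefold difference appearing in the fitted branch sizes. The smaller pair will be more differentiated and its intervals may differ in width, but it should not be dated systematically older.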